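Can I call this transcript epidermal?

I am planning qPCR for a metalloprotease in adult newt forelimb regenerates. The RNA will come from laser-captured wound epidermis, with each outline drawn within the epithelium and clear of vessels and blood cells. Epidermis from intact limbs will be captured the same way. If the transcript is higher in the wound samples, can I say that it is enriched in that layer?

Yes. Attribution becomes a problem with bulk adult newt blastemas, whose vessels collect nucleated red cells that have transcripts of their own. Labs have had mixed results on that contribution, so people using whole tissue should check erythrocytes and matching sections themselves. Your capture outlines leave those cells out, so their RNA is not in the comparison. Run the qPCR with your usual biological replicates, negative controls and stable reference genes. If the transcript is higher, report it as enriched in wound epidermis.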